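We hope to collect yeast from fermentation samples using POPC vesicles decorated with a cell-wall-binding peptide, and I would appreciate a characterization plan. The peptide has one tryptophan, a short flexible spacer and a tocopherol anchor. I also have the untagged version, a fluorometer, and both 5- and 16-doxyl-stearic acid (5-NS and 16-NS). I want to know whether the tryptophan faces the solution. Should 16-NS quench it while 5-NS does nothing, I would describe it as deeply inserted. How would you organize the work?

Build the work around acrylamide quenching and emission spectra, because that spin-label result would not justify "deeply inserted." In POPC, lipid-tagged, PEG-linked VIKI peptides that self-assemble are quenched by 16-NS and not by 5-NS even though their tryptophan is at least partly in contact with water. Your sequence and spacer lie outside that known case, so take the pattern as proof of neither location.

1. Measure access from water. Set up tagged and untagged peptide at 5 μM, each with and without 0.5 mM POPC vesicles. Titrate acrylamide, which penetrates membranes poorly, exciting at 290 nm. Obtain Ksv from I0/I = 1 + Ksv[Q], where I0 is the starting intensity and I is the intensity at acrylamide concentration [Q].

2. Record spectra of 10 μM peptide in 2 μM dodecyl maltoside, with and without 2 mM POPC. Calculate each center of mass as ΣλI(λ)/ΣI(λ). A nonpolar environment usually shortens the emission wavelength.

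3. Read the two together. If vesicles leave most of the buffer Ksv intact and shift emission red, the tryptophan is at least partly exposed. This describes bound and free peptide together and provides no depth.

4. Establish binding without relying on tryptophan. Label vesicles with di-8-ANEPPS, titrate in peptide, and watch for a decrease in the 455/525 nm excitation ratio, detecting at 670 nm. Run solvent and free tocopherol as controls. A peptide-dependent decrease demonstrates membrane interaction, though not the fraction bound in step 1.

5. Only if steps 1 and 2 conflict, titrate 16-NS into peptide with no vesicles. Quenching there means the probe can reach the tryptophan without a bilayer. In that event, isolate the vesicle-bound peptide and repeat the measurements on it.

For your yeast-capture report, take the exposure statement from step 3 and the binding statement from step 4, and list the 16-NS response with no insertion depth attached.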